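Dear Mira,

A worm geneticist would naturally assume that a neuronal promoter keeps gene silencing inside neurons. Yet the rab-3 promoter can become active in the intestine as adults age. A change in lifespan attributed to the nervous system may then come from the gut, or from both.

Immunologists place similar trust in an antibody to Ly6G for clearing neutrophils. During allergic lung inflammation, eosinophils often display that molecule as well and may be lost, probably to the antibody itself. In each case, exclusivity was established in one setting and taken for granted in another. Now consider your plan.

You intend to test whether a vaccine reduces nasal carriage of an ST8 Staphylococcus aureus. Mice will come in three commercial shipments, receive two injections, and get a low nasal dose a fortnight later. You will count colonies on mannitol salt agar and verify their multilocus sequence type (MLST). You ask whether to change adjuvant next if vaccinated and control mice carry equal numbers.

Your sequence type is doing the promoter's job, and the animals' own flora is the tissue nobody examined. Bacteria present before vaccination could be counted as breakthrough, and you might abandon a vaccine that was never properly tested. There is a further twist here, since residents may keep your strain out of the controls as well.

Bought mice can harbour ST8 S. aureus and yield nothing else after inoculation, so universal carriage can conceal universal failure. Keep your isolates, and before changing adjuvant, sequence the spa repeat region from several colonies per mouse beside the stock. A mismatch indicates another strain, while a match without baseline cultures needs whole-genome comparison. Better still, culture noses and feces from all three shipments on arrival, exclude cages with carriers, and house sham-inoculated controls separately. Then compare the groups on confirmed inoculum alone.

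With best wishes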